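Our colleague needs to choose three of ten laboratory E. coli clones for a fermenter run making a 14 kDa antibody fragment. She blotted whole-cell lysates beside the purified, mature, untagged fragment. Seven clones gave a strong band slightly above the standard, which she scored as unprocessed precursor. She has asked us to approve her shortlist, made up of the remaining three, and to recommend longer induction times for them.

Lysate can slow a small protein in SDS-PAGE, so correctly processed product may run above its pure standard. This shortlist could exclude the best producers. Before choosing, mix purified fragment into empty-host lysate, then add sample buffer, matching the clones' cell equivalents and band intensity. Run this beside pure fragment, the clones and unspiked host lysate. Rank the clones whose bands align with the spiked lane and are absent from the host. Evidence for the slowing comes from one protein, so let the pure and spiked lanes show whether this fragment shifts.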